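Hot thiolate is meant to strip methyl groups from sulfur. I've been reading that with two methylthio groups flanking the bond between linked benzene rings, it can also expel a sulfur and close a new ring, possibly because that ring is aromatic. The NMR spectrum loses its methyl signals just as hoped, so recognising the product takes a sulfur count.

What I take from this is that conditions act on whatever is susceptible, and a test built around the intended product can conceal what really formed.

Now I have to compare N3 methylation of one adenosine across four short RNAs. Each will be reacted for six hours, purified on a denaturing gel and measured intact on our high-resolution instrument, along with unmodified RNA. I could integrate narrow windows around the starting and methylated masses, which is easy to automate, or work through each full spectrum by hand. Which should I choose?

Narrow windows assume that exactly one transformation happens between starting material and detector. My methylated base corresponds to the sulfur compound, and the gel workup to the hot thiolate, although my trouble comes after the intended reaction, so gentler methylation wouldn't address it. Product that changes further would fall outside the windows, and I'd underestimate methylation.

The analogy can't supply the masses. Those come from N3-alkyladenosine chemistry, in which water probably opens the ring and a formyl group then leaves. Propargyl converts essentially completely on gel purification, from +38 through +56 to +28 Da. Methyl converts only partly, so merely moving my window won't work either.

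I'll use the full spectra and look for +14.02, +32.03 and +4.03 Da, counting all three as methylated. The last overlaps the starting RNA's isotope envelope, so I'll fit it against the unmodified control. I'll also measure a crude aliquot of each reaction, whose modified fraction should agree with the purified total.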